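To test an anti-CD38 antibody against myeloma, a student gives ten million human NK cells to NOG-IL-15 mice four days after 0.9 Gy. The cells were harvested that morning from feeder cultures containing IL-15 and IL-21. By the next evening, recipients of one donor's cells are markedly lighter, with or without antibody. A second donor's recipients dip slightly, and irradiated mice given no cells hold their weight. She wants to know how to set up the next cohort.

**1. Which detail matters most?**

The weight fell about a day after cells arrived straight from stimulation. That is too soon for typical graft-versus-host disease and points to activated NK cells, whose effects vary by donor. Raised human IFN-γ in plasma would support this reading.

**2. What should she do differently?**

She should give the cells time to quiet down, which extra washes cannot provide. Two days before transfer, she should wash a surplus of cells and replate them at one million per mL in RPMI plus 10% serum, withholding all cytokines thereafter. Staining before and after should show CD69 falling while viability, CD16, NKp46 and NKG2D stay level. She can then wash and dose as before.

**3. Will this sacrifice the antitumor response?**

Apparently it will not, because host IL-15 maintains the cells and antibody-dependent killing seems to be retained. Experience is still narrow, so she should pilot both donors in irradiated mice, checking IFN-γ, three-week engraftment and daily weight under humane endpoints. If mice still lose weight, she can extend the rest to four days or switch donors.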